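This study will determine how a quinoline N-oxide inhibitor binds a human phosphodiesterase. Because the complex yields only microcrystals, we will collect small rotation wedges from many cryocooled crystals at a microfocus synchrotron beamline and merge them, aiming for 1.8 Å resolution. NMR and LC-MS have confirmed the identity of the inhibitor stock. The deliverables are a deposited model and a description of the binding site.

Ligand connectivity will be assigned from density, because stock analysis cannot establish what irradiated crystals contain. Limited evidence suggests that collection can shift this oxygen from nitrogen to carbon, most likely producing the 2-quinolone. Before ligand building, we will calculate a difference map without site waters, establish the ring orientation, and locate the oxygen. We will search 1.2–1.4 Å from neighboring carbons, since testing only for oxygen loss would miss migration. We will deposit the observed species and report the supplied one. If density is ambiguous, we will model the N-oxide and state that limitation.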